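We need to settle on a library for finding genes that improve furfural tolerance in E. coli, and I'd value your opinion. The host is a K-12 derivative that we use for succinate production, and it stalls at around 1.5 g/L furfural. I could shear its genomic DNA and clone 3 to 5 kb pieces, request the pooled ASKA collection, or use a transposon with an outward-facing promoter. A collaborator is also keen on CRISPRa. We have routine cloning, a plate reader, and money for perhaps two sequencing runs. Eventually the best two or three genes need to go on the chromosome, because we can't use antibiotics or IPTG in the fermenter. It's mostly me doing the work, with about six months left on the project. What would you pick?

I'd make the sheared genomic library. It needs no IPTG, captures small operons, and gives you fragments that already work from native promoters, which eases the move to the chromosome.

Use a low or medium copy vector, such as a p15A plasmid, and collect at least 50,000 clones. Select in your production medium under fermenter-like oxygen conditions, with two or three replicates beside empty vector. Start near 1.25 g/L furfural and rise toward 2 g/L over three or four transfers. Add furfural fresh and transfer early, because cells reduce it to the less toxic alcohol, letting sensitive clones catch up.

Spend one sequencing run on the starting and selected pools, and save the other for the final strains. Retransform the best plasmids into fresh host, since chromosomal mutants will also be enriched, then subclone and check succinate yield. Aim to finish that by month three, leaving time for markerless integration with two or three constitutive promoter strengths, as a single copy often falls short.

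Meanwhile, test the known improvements, deleting yqhD and overexpressing fucO, ucpA or pntAB, as benchmarks and insurance.

ASKA is better if library construction stalls, though hits need their expression retuned. The transposon gives chromosomal hits directly, but mixes activation with disruption. I'd pass on CRISPRa unless your collaborator already has a working E. coli library.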